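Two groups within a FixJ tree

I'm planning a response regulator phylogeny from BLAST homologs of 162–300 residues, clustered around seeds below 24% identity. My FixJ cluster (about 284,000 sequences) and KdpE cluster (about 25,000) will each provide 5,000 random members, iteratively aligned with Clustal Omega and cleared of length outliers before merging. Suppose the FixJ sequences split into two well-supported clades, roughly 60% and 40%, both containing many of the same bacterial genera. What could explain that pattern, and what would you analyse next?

Let's start inside the bacterium. From minute to minute, it may need to respond separately to falling oxygen and rising nitrate. Duplicated regulators allow this, each specialising in its own kinase and promoters. Descendants keep both copies, so we see the same genera on both sides of a deep split.

Could our random draw create that pattern? With 5,000 sequences, a 40% share has a 95% sampling margin of roughly 1.4 percentage points. We might miss rare lineages, but we won't invent a clade of 2,000, although its size reflects the database rather than abundance in nature.

Now let's follow one protein through our pipeline. Its conserved receiver domain can carry it into a cluster at around 24% identity, and the length filter passes many different output domains. By the time we call it FixJ, it could be a NarL-like regulator or even a winged-helix protein. That matters because such a broad cluster is unlikely to contain only FixJ orthologues.

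Our likeliest explanation is therefore two paralogous subfamilies that separated before those genera did, perhaps FixJ-like and NarL-like, with some horizontal transfer. We should next check whether individual genomes carry both, since shared genera alone don't establish that, and reconcile each clade with the species tree. Duplication predicts frequent co-occurrence and two roughly parallel species histories, whereas transfer predicts patchy, discordant ones. We should also map characterised regulators, output domains and neighbouring kinases onto the tips, and compare separate receiver and output-domain trees for evidence of domain swaps.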